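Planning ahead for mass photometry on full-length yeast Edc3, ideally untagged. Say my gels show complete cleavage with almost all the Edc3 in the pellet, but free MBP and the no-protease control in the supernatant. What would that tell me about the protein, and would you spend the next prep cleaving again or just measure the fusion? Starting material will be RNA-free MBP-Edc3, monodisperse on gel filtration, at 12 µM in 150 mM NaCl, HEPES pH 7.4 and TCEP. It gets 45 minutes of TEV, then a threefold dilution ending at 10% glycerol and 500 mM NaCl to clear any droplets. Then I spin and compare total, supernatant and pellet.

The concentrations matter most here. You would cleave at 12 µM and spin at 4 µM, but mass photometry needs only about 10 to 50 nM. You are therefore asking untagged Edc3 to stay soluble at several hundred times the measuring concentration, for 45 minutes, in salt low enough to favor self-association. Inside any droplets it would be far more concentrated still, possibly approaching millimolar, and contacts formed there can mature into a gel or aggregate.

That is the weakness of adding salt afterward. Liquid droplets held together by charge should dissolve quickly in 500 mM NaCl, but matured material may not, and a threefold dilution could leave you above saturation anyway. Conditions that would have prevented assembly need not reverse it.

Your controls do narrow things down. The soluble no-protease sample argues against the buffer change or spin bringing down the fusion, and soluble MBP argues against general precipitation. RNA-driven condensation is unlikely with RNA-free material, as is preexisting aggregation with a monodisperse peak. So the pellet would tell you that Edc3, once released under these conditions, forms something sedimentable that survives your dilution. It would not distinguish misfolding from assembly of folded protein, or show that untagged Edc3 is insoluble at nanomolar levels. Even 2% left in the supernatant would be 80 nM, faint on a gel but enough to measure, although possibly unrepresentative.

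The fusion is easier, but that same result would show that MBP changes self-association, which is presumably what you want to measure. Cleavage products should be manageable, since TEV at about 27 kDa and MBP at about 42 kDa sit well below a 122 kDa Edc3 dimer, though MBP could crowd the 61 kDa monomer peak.

Another cleavage is worthwhile, then, if something can keep the product dispersed. But why assume that salt is that something? We have not established that charge holds this assembly together, or how low its saturation concentration lies, and neither can be calculated from your plan.

Here experimental findings, limited as they are, have to take over. Edc3 can form condensates even below 1 µM that resist NaCl and glycerol but dissolve in arginine. They can become harder to dissolve between an hour and a day. Arginine may compete for contacts that salt leaves intact, although that explanation is unproven and the recoverable yield is uncertain.

I would spend the next prep cleaving again and screening arginine on fresh material. As soon as the 45 minutes end, make your threefold dilution into pH-adjusted arginine, trying final concentrations of 0, 100, 250, 500 and 750 mM. Repeat the spin and gel, and choose the lowest that leaves nearly all Edc3 in the supernatant. Measure it that day, immediately after the final dilution, with residual arginine matched in the blank and calibrants.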